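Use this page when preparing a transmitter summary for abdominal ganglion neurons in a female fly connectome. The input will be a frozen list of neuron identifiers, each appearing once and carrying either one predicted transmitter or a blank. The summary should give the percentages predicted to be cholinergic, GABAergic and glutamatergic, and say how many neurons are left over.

1. Establish where the total and the class counts come from. Percentages become unsafe when flip-out intersections are counted in one set of flies and the parent driver in another, with a different reporter, because the supposed parts may not lie within the counted whole. Here every prediction is attached to a row of one list, so each class is a subset by construction.
2. Count the rows to obtain N, and record the list version so that others can recover the same denominator.
3. Count the rows in each transmitter class. No neuron has two labels, so the classes cannot overlap.
4. Calculate each percentage as 100 × class count / N. Head the column "predicted transmitter", since that is what the labels record.
5. Subtract the three class counts from N. This remainder consists of identifiable neurons with another prediction or a blank.

Publish the three percentages and the remainder as an ordinary breakdown totalling 100%.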